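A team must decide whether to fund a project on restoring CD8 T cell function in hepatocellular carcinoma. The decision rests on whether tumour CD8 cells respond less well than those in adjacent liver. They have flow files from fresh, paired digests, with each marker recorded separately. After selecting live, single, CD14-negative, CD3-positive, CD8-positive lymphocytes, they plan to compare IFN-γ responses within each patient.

1. How could this mislead the funding decision?

CD8 cells bearing CD14, apparently from myeloid contact, are strong cytokine producers and can be severalfold commoner in tumour. Removing them could exaggerate tumour dysfunction.

2. What should be compared?

Gate CD8 cells before viewing CD14. Compare fp + (1 − f)q between sites, where f is the CD14-positive fraction and p and q are the positive and negative subsets' response rates.

3. Must the conclusion change?

No. Findings vary across labs, so measure f at both sites, exclude doublets and calculate each shortfall, f(p − q).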